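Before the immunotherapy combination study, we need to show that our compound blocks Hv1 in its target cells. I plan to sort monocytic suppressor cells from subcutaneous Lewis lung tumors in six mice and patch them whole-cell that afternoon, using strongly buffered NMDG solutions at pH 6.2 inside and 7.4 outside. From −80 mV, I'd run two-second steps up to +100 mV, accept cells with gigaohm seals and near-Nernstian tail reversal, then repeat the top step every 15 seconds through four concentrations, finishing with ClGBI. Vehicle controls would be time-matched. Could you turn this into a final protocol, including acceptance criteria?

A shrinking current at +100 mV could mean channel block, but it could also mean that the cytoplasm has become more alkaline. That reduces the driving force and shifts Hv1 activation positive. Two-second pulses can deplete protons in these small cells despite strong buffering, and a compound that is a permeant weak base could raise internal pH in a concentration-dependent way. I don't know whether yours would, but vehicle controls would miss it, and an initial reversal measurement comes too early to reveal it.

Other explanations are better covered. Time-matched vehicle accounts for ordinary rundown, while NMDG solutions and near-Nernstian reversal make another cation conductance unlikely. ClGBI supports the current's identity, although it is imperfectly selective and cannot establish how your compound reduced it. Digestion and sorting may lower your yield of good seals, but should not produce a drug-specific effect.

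Can such small cells supply measurable tails, though? A 2 GΩ seal passes 35 pA at −70 mV, so leak could pull apparent reversal toward zero. Their actual behaviour had to be measured, and the data so far are sparse: currents are often below 100 pA, genuine recordings fail Nernstian criteria, and repeated long steps seem poorly tolerated. Compare tails with leak in your first cells.

Drop the reversal requirement. From −80 mV, ramp from −60 to +150 mV over two seconds every 15 seconds. Subtract each sweep's linear fit between −60 and −30 mV, and read current near +145 mV. Accept gigaohm seals with stable leak and baseline, current clearly above subtraction error, and reversible suppression by bath pH 6.4. Apply one or two concentrations per cell at pH 7.4, then 200 µM ClGBI, expecting roughly 75% inhibition. Report the remaining fraction against time-matched vehicle, by mouse. Test for alkalinization by measuring reversal in granulocytic cells from the same tumors, whose currents are larger.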